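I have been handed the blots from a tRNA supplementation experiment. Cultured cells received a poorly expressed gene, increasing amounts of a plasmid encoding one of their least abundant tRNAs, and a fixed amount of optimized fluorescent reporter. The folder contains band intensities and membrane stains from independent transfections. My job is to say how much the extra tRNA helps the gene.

A quick target-to-reporter ratio could make a real benefit disappear. If both proteins doubled, I would report that the tRNA did nothing.

I am tempted to trust the reporter because it has hardly any of the matching codon. But that is also true of optimized GFP and tRNA-Thr(UGU), and this tRNA raises GFP in HEK293 cells. A decoding table cannot settle the question for me.

I will therefore take my denominator from the total protein stain. For each lane, I will divide the target band by the stain, then divide by the corresponding value without added tRNA. The reporter gets the same calculation and its own graph. Since the stain says nothing about DNA delivery, I will average across the independent transfections.

I should not assume this reporter rises, either. The evidence is limited to that one tRNA and cell line, and scarcity alone does not guarantee an effect. I will ask for a dose series with the target left out, alongside an unrelated tRNA. Only a flat reporter response would justify using the ratio.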